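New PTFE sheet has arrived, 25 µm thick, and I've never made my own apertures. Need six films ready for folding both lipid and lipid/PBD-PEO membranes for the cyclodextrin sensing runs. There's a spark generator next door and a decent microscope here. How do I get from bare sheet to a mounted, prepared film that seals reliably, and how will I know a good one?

Spark the holes, aiming for 80 to 100 µm, and make ten to keep six.

- Cut pieces to fit and dimple each with a needle without piercing.
- Centre the dimple between the electrodes and fire single sparks, measuring as it widens. Have the owner show you safe operation.
- Keep round, smooth holes without cracks, soot or flaps.
- Rinse with ethanol, then pentane, dry, and clamp flat with a little vacuum grease, well clear of the hole.
- Apply about 2 µL of 1% hexadecane in pentane per side and dry for ten minutes. Use this for both membrane types, since hexadecane/silicone oil mixtures can make DPhPC/PBD-PEO hybrids leak even when pure lipid seals well.

Test with lipid first, then hybrid. A good film repeatedly seals above 10 gigaohms, with roughly 30 to 60 pF above background for lipid, less for hybrids. Confirm with a pore insertion.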